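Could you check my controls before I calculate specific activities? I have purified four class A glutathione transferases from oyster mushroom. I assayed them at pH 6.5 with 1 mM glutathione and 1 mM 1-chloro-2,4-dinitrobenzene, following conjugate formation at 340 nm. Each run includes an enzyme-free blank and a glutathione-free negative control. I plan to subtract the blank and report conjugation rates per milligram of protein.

Your plan is sound. Omitting glutathione makes a misleading negative control when a reaction can proceed without it. That happens with 4-methylumbelliferyl acetate, which fungal class A enzymes can slowly cleave unaided, and whose cleavage glutathione may accelerate or suppress. You are measuring a glutathione conjugate, however, and that product cannot form in the glutathione-free control. Keep your controls as they are. Subtract the enzyme-free slope from each initial slope, convert to micromoles per minute using the extinction coefficient, path length and volume, and divide by the milligrams of protein added.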